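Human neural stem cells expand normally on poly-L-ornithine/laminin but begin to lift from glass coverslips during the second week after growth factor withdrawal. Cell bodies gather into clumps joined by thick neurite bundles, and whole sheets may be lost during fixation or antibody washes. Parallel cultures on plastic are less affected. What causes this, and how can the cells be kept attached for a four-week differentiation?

The likeliest cause is coating failure on glass. Polyornithine adsorbs less securely than on treated plastic, laminin degrades, and the maturing neurites generate enough tension to pull the network into clumps and peel it off.

Clean the coverslips in 1 M HCl overnight, rinse thoroughly and sterilise, or plasma-treat them just before coating. Use 0.1 mg/ml poly-L-ornithine overnight, wash three times, then apply 10 to 20 µg/ml laminin without letting it dry. If that fails, replace the polyornithine with 0.05 to 0.1% polyethyleneimine in borate buffer, rinsed very well. Add laminin at 1 to 2 µg/ml to the medium weekly.

Overcrowding comes next, because cells keep dividing after withdrawal. Try 30,000 to 50,000 cells per cm², and change only half the medium, slowly, down the wall.

To fix, add an equal volume of warm 8% paraformaldehyde directly to the medium for 15 minutes. Wash by hand with PBS containing calcium and magnesium, always leaving the cells covered.

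Compare both coatings at two densities in one plate, and you should have an answer by week three. If you don't need glass, optical polymer dishes are the simplest solution, given that plastic already works better. An astrocyte feeder layer is a dependable fallback if mixed cultures are acceptable.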